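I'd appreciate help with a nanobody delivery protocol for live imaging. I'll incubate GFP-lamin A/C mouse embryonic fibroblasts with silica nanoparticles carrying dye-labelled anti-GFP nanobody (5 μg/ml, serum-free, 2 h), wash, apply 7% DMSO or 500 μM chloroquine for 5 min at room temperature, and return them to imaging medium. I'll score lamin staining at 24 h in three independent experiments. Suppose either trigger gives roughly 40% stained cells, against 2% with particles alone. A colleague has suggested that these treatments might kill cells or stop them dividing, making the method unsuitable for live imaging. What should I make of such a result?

For the 40% figure to be misleading, the triggers would have to produce stained cells that are no longer useful to image. The particles-alone control would not reveal this, since it receives neither trigger, and a staining score does not itself measure health.

Both agents can kill or arrest cells at these concentrations, but the duration matters greatly. Fibroblasts routinely tolerate about 10% DMSO for minutes during freezing and thawing, and similar brief shocks are used in transfection. Five minutes at 7% and room temperature is within that range, and DMSO leaves quickly after the medium is changed. Chloroquine lingers longer because it is trapped in acidic compartments, so temporary vacuoles and slowed lysosomal turnover are plausible. Its serious toxicity, however, generally needs much longer exposure. Extensive death or lasting arrest after this pulse is unlikely.

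A related possibility is that the score is inflated because damaged cells admit nanobody or unstained cells detach. Selective loss alone would have to remove about 95% of the cells to turn 2% into 40%, which would be obvious. Staining of dead cells would require a large share of the monolayer to be leaky yet still attached at 24 hours, after most external nanobody had been washed away. Cells that remain spread with smooth nuclear rims would fit that explanation poorly.

The result is best read as a roughly twentyfold increase in cells receiving functional nanobody, consistent with triggered endosomal escape, and the method should be suitable for live imaging with either trigger. Keep the pulse to five minutes and remove the agent thoroughly. Staining alone does not prove continued division, but recording stained cells passing through mitosis during the planned imaging would answer the colleague directly, with no change to the delivery protocol.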